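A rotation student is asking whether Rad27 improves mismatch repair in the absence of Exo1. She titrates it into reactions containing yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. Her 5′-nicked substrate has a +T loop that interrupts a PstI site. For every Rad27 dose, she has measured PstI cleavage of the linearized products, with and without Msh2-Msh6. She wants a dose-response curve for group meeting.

A quick plot would count some unrepaired molecules as repaired, and subtracting her existing controls could erase real repair.

**1. How can unrepaired DNA give product bands?**

PstI efficiently nicks the strand opposite the extra T. Where Mlh1-Pms1 has incised the looped strand within about five nucleotides, the molecule usually breaks, although nothing was resynthesized.

**2. What should she subtract?**

At each dose she needs a reaction missing just the polymerase. Msh2-Msh6 stays in, along with everything else, because the misleading incisions depend on it. She should compute percent cleaved as 100 × fragments / (fragments + full-length linear DNA), then present the complete value, the polymerase-free value and their difference. That difference estimates repair requiring synthesis.

**3. How should she show that the mispair is being recognized?**

She should swap in Msh2-Msh6(F337A), whose mispair-binding defect should abolish such repair while leaving strand displacement suppressed. Simply removing Msh2-Msh6 can free polymerase δ to restore the site by displacement. With abundant Rad27, that lane may even exceed the complete reaction, so she must not subtract it.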